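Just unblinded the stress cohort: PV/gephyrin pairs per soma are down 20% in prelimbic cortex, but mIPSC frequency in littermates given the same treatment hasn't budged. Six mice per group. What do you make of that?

My first suspicion is that stress has dimmed the PV staining, pushing some intact boutons below threshold. PV expression is sensitive to activity and stress, and smaller gephyrin clusters could drop out the same way. Some somatic PV synapses normally lack detectable gephyrin, so your pairs probably count a subset, though that needs checking in prelimbic cortex.

Real loss is also compatible with your recordings. If PV inputs supply half the minis, losing 20% lowers frequency by only 10%, which six mice per group could easily miss. Check whether the confidence interval, calculated by animal, excludes that. Compensatory release from surviving terminals comes third on my list.

Start with the existing images, recoded, and compare PV intensity, bouton counts, gephyrin counts and soma size separately. Dimmer PV with preserved gephyrin suggests a detection effect. Then stain spare sections for synaptotagmin-2, which identifies PV terminals independently of PV levels, plus the GABA-A receptor α1 or γ2 subunit, so the count doesn't depend on gephyrin either. If those pairs also fall about 20%, I'd believe the loss.

Make sure the recordings came from the same layer, and look at the frequency and amplitude of fast-rising minis, which are enriched for perisomatic inputs. Label that analysis exploratory now that you're unblinded. If the loss holds up, optogenetically evoked PV IPSCs with paired-pulse ratios would test function and compensation more directly.

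For now, report fewer detectable PV/gephyrin pairs with no detected change in mIPSC frequency.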